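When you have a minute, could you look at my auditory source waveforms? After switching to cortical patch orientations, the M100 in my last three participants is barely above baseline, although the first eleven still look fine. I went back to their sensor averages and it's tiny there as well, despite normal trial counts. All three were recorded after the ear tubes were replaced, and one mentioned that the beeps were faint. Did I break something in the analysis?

Almost certainly not. Patch orientations can't affect the sensor averages, and the M100 is tiny there too. With new ear tubes and a report of faint beeps, the likeliest explanation is that too little sound reached those three participants.

Before the next session, play the task through the tubes at the usual settings and listen to each side, comparing with the old set if you still have it. Then check these in order:

1. Look for a leak or blockage. A loose connector, kinked tube or squashed foam tip can lose a lot of sound. Reseat everything and fit fresh tips, especially if one side is quieter.
2. Compare the tubing with the original. A different length or bore changes the level and frequency response, usually on both sides. Get the original type or recalibrate for the new one.
3. Check the computer volume and amplifier or attenuator settings, which may have been moved during the swap. Suspect these if the old tubes now sound faint too.

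Measure the output with a sound level meter and ear coupler, and restore your protocol's level. Without a coupler, find the listener's threshold through the tubes and present about 50 to 60 dB above it, unless your protocol specifies otherwise. Remeasure the delay too, since each extra metre adds about 3 ms. Then record 100 or so tones, ideally in someone who previously had a good M100, to confirm that it's back.

For reassurance about the analysis, rerun one of the three with the old orientation setting. The response should still be small.

Don't rescale those three datasets, because quieter sounds change latency as well as amplitude. If the fault is confirmed, rerecord them or exclude them on that documented basis. A quick threshold check in each ear once participants are seated will catch this in future.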